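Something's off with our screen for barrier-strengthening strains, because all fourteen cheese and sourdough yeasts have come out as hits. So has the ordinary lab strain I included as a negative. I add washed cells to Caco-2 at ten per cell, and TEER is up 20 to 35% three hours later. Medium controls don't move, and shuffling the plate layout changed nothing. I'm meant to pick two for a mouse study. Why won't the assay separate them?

You're probably measuring a general response to yeast, which your lab strain shares. Live yeast, harmless or pathogenic, tend to raise Caco-2 TEER for roughly the first six hours, even while junctions are opening, so your rise doesn't show strengthening. Ten per cell is enough to carpet much of the monolayer, and the yeast may add resistance of their own, though the cause isn't settled. They also consume glucose and acidify the medium, which can change ion permeability without making the barrier tighter to larger molecules. Carried-over wash buffer is less likely, and resuspending in assay medium removes it.

To check, run the lab strain and two hits at 0.1, 1 and 10 per cell. At the top dose, add heat-killed cells, filtered conditioned medium and yeast on cell-free inserts, and check the pH. A rise with killed cells points to settling or contact, one with conditioned medium points to metabolism or secreted products, and one without Caco-2 is a measurement artefact. Even low doses can raise TEER, so keep it for checking monolayers beforehand and testing pH-matched conditioned medium.

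I wouldn't choose mouse candidates from these results. Rescreen at a lower dose for protection against a challenge, such as basolateral interferon gamma overnight followed by TNF for 24 hours, each at about 10 ng/mL. Use 4 kDa FITC-dextran flux in fresh, warm, HEPES-buffered medium as the readout, and pick strains that beat the lab strain in three independent runs. If they still tie, choose on survival at 37°C and in acid and bile.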